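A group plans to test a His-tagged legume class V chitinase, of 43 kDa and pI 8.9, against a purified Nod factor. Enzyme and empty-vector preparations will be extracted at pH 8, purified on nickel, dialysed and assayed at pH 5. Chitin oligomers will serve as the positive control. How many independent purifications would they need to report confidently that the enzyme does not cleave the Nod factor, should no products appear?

Contaminating bacterial enzymes are the familiar concern, but the empty-vector preparation covers them.

Less obvious is that all the replicates share one conventional set of conditions. A candidate ill suited to those conditions underperforms every time, and repetition only makes the underestimate look secure. Antioxidant screens show the pattern. For reasons still unknown, the usual culture medium can conceal a compound's ability to protect cells, even while the positive control protects them as expected.

Here the purification and assay buffers take the medium's place, and the oligomers offer the same false comfort. A basic chitinase can hydrolyse them under this routine and show no Nod factor cleavage, despite being capable of it. The evidence is from one enzyme, and the explanation is probably assay pH or instability near the pI. Still, no number of routine replicates could exclude that error.

The group should spend its effort on three independent purifications extracted cold at pH 7.5. Each eluate should immediately receive an equal volume of glycerol and be neutralised to pH 7.0. It should be used fresh, with the imidazole diluted into the reaction instead of dialysed out. Reactions should contain 0.25 µg/mL enzyme and 60 µM Nod factor in 25 mM potassium phosphate, pH 7.0, and run for 12 hours at 37 °C. If these are also blank, the group should compare pH 5, 6 and 7 on one fresh preparation before reporting that no cleavage was detected.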